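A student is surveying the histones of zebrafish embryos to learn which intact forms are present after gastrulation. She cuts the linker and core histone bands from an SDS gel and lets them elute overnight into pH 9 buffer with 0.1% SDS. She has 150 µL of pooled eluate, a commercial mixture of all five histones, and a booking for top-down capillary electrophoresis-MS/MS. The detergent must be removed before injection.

**1. Most people would first try precipitating with cold acetone. Why should she choose differently?**

In a basic SDS eluate, that treatment can favor H4, leave H1 undetectable and split signals into peaks 98 Da apart. She might conclude that the embryos lack linker histone and carry unusual modifications. The extra peaks probably arise when base converts acetone into reactive condensation products. Chilling or shortening the incubation does not reliably stop this. Methanol/chloroform/water and gel filtration are poor alternatives because they can lose much of certain histones.

**2. What should she do with her 150 µL?**

She should use about 25% trichloroacetic acid (TCA), which retains H1 in a pellet that redissolves. She drips in 50 µL of 100% (w/v) TCA, inverts the tube and keeps it on ice for 30 minutes. After centrifuging for 10 minutes at 10,000 × g and 4 °C, she draws off the supernatant.

The pellet is now acidic, so brief contact with acetone should pose less risk. She gives it two 500 µL washes of ice-cold acetone, each followed by 5 minutes at 16,000 × g and 4 °C. She air-dries it for 20 minutes at room temperature, dissolves it in 100 µL of LC-MS water and vacuum-dries it. With the acetone gone, she adds enough 50 mM ammonium acetate, pH 9, to reach her working concentration.

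**3. How can she tell whether the profile is trustworthy?**

Support for the method is thin and mostly qualitative, so she should process her commercial mixture at a load matching her sample. Adjacent gel lanes of input, eluate and final material reveal where each histone is lost. Spectra taken before and after processing should both show H1, with no added +98 Da ladder. H4 needs particular attention because TCA favors H1, and any ratio between families requires correction for recovery.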